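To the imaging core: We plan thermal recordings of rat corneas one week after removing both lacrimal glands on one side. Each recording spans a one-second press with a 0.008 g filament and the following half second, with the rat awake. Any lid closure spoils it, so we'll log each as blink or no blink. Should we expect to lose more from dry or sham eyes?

Reply: Your log merges two responses, blinking under pressure and blinking on release. A total can misrepresent one component when the others behave differently, as when whole-cell receptor measurements hide a shrinking surface pool. At one week, dry eyes can blink less under pressure but so often on release that they look hypersensitive.

That may well happen in your rats. However, you're asking how many recordings will be spoiled, and either kind of blink spoils one. Dividing them by timing couldn't change that number.

Expect greater losses from dry eyes, though the evidence is limited, and roughly half from shams. Keep your single log, count each spoiled recording once, and book time for extra attempts on the operated side.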